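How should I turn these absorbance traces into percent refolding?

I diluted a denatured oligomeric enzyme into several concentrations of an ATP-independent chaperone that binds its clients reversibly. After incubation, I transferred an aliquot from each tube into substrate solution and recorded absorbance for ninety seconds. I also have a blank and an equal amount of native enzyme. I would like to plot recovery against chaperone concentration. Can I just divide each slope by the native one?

You need longer recordings first. Subunits held by the chaperone can be almost folded, but they stay inactive until they assemble. Chaperone carried into the cuvette keeps recapturing them, which creates a lag that grows with its concentration. Your ninety seconds may therefore miss most of the recoverable activity at the top of the series.

Run that top concentration first, reading every 10–15 seconds. Try 30–60 minutes, and extend the run if the slope is still rising. Then record every sample from the moment of mixing, with identical enzyme concentration and dilution and ample substrate.

Use a sliding window to locate each trace's steepest sustained linear stretch, and fit it. Percent yield is 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope). This includes subunits able to assemble. If substrate runs low before the rate settles, call the result a lower bound.

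The evidence comes from GAPDH with trigger factor, so check that your own lag lengthens with more chaperone and shortens with more enzyme at a fixed chaperone ratio.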